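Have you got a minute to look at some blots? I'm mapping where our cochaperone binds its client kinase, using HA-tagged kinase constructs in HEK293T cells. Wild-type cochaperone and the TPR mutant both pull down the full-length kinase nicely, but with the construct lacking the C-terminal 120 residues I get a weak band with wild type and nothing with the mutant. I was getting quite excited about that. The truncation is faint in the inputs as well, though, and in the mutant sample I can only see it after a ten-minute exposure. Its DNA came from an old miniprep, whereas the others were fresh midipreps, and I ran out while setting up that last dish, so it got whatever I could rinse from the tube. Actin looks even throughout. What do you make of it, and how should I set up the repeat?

I wouldn't read anything into the missing band yet. That dish almost certainly got less DNA, and if the truncation barely shows in the input, you wouldn't expect to see it in the IP even with normal binding. Even actin only tells you that you loaded similar amounts of lysate.

The weak band with wild type suggests that the truncation can still bind, provided it exceeds background. Its low input in both samples could reflect the old miniprep or an unstable protein.

For the repeat, I would do this:

1. Retransform the truncation plasmid, make a fresh midiprep, and sequence it.
2. Run a small expression test with 0.5, 1 and 2 times your usual DNA amount alongside full length. Choose amounts that give similar HA signals, reducing full length if necessary, and equalise total DNA with empty vector.
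3. Transfect both kinases with wild-type cochaperone, TPR mutant or empty vector, making six dishes. Use one master mix per kinase so that the compared dishes get the same amount, and harvest together at 24 to 48 hours.
4. Run 2 to 5% inputs beside the IPs, and probe for both HA and the cochaperone. If the truncation runs near 50 kDa, use a directly conjugated anti-HA to avoid heavy chain signal.
5. Quantify unsaturated exposures from three experiments, normalising recovered kinase to its input and to the cochaperone pulled down.

If fresh DNA still expresses poorly, check the lysis pellet for insoluble protein and try 10 µM MG132 for four to six hours to test for degradation. Either result would make me move the boundary, using a predicted structure to avoid cutting into the kinase fold. Misfolded kinases attract chaperones, which can confuse this kind of mapping.

If the difference survives matched inputs, it is worth getting excited about. It would suggest two contacts, one needing the kinase's C terminus and one needing the TPR domain, possibly through Hsp90 or Hsp70, with either sufficient alone.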